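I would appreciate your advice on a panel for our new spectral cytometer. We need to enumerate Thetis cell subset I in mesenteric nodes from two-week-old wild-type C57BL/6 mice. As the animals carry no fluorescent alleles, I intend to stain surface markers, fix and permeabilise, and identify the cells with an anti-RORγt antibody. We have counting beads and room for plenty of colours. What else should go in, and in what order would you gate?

Build the panel around NCAM1 and MHCII, and use RORγt only as a readout. Even a genetic reporter fails to detect almost half of TC I in such nodes, and fate mapping rescues only a minority of those. With so little protein present, an antibody is unlikely to do better on any cytometer.

1. Gate intact single CD45+ cells using a fixable viability dye.
2. Reject cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C or high Siglec-F.
3. Retain the CXCR6−, MHCII-high population.
4. Accept every NCAM1+ cell above the fluorescence-minus-one boundary, however its RORγt stains.
5. Calculate the total as events × (beads added ÷ beads acquired) ÷ fraction stained.

Since you are permeabilising anyway, add AIRE to support the identity of the RORγt-negative cells. It cannot define the subset alone, because TC III also express it. Avoid requiring PRDM16, which is low or absent in TC I, or CD11c, which varies.

The size of the loss is known only for one reporter, age and site. To confirm your own gate, sort an unfixed sample and sequence it.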